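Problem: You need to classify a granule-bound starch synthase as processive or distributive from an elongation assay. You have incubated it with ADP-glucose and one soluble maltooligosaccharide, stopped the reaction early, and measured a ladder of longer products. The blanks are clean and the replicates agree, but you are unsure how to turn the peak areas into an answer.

The usual first move is to compare the ladder with a Poisson distribution, which assumes all lengths react alike. They may not. The barley enzyme appears distributive on short acceptors, accumulates chains of seven units, and becomes about threefold faster and apparently processive near eight. A short acceptor can thus hide processivity, while maltoheptaose can exaggerate it.

Remedy: Measure initial rates for each available length at identical subsaturating molarity. Locate your own enzyme's jump, since the barley threshold rests on indirect evidence and may not transfer.

Repeat the assay with maltotriose and, separately, an acceptor at or past the jump, typically eight to ten units for barley. Use 5 mM acceptor and 7.5 mM ADP-glucose, sampling from low conversion and stopping before the donor is exhausted.

Replace the Poisson baseline with dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), using molar concentrations c and measured rates k. Try several values for unmeasured lengths, and match both profiles to it by glucose incorporated. If the long acceptor shows an extra tail, extrapolate its fraction of multiply extended products to zero conversion. A positive intercept supports processivity at that length.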